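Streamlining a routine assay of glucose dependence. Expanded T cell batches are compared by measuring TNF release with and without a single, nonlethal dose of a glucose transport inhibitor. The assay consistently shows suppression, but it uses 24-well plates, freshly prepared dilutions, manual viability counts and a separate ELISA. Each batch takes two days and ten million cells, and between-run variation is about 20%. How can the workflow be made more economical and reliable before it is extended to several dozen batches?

Check that the suppression reflects glucose before scaling up. Some transport inhibitors, notably WZB117, can lower T cell respiration even at low, nonlethal doses. This may not hold everywhere, so titrate yours on a Seahorse in glucose-free medium with glutamine, then inject glucose. If no dose blocks glycolysis while sparing respiration, use glucose withdrawal and add-back instead.

Then move to 96-well plates, frozen inhibitor aliquots and a no-wash TNF assay, and test cryopreserved batches together. About one million cells per batch should suffice.

Rest thawed cells overnight, count them automatically and seed 50,000 in 200 µL per round-bottom well. Run triplicates of unstimulated, stimulated with vehicle and stimulated with inhibitor. Pretreat for 30 minutes, then try four to six hours of stimulation. Use single-use DMSO stocks and master mixes, fill edge wells with PBS, and fix the glucose concentration, serum lot and stimulus lot.

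Measure TNF by HTRF, AlphaLISA or Lumit. If reagent cost matters more than time, freeze supernatants for batched ELISAs. Replace manual viability counts with a dead-cell dye, since ATP and resazurin signals depend on the metabolism being inhibited.

Report percent suppression against each batch's vehicle control alongside absolute TNF. Include a frozen reference batch and a pooled supernatant on every plate. Variation in both points to detection, while variation in the reference alone points to cell handling or dosing.

Before switching, compare both formats on five or six batches over three days, aiming for a CV below 15%. Recheck the dose once, because cell density, glucose and serum can shift potency, and include a low-glucose arm to confirm that it ranks batches similarly.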